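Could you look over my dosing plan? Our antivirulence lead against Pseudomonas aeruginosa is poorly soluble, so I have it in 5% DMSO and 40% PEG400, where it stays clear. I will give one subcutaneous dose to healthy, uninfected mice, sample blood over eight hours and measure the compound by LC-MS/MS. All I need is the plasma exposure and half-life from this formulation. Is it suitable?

Yes, go ahead. This mixture causes trouble when the outcome is bacterial burden, inflammation or gut permeability during infection, because it can ease the disease itself and leave a drug little to improve. Your mice are uninfected and your outcome is drug concentration, so there is no treatment benefit to hide. Keep the formulation, confirm the dosing solution's concentration, and run your samples against standards prepared in plasma. Calculate the area under the curve by the trapezoidal rule, and obtain half-life by dividing 0.693 by the terminal elimination rate constant.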